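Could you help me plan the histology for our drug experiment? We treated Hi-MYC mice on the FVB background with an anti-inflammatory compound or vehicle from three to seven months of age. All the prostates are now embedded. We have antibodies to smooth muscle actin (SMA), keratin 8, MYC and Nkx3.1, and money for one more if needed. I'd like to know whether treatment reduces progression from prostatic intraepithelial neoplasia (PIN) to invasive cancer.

Spend the money on keratin 5 or p63, because your endpoint depends on seeing basal cells. In these mice, cribriform PIN often has almost no muscle left although it has not invaded. An SMA-based count would mix it with cancer and could hide or mimic a drug effect. Keratin 8 won't help, as it labels both.

1. Cut consecutive sections for H&E, SMA and the basal marker, keeping spares from a deeper level. Accept a basal stain only if benign glands on that slide are positive.

2. Run a pilot. The criteria are descriptive and lack validated size cutoffs, so read some cases first without and then with the basal stain. See how many cancer calls you withdraw, settle your counting rules, and code the slides to hide treatment.

3. Mark the borders where SMA is missing, concentrating on cribriform glands, which give rise to microinvasion. Examine each at high power for flattened basal cells.

4. Assign a category. PIN has polarized atypical cells, open lumens and a mostly intact basal layer. Cribriform PIN has disordered layers bridging the lumen, some basal cells and no stromal entry. Apparent microinvasion has small buds or nests passing into stroma where SMA is absent, and you should log whether basal cells remain. Unequivocal carcinoma needs both infiltration of stroma or fat and total basal loss.

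5. Stain the deeper level for every lesion that seems to lack basal cells, since one cut can miss the few survivors.

6. Keep bland buds in the count. Early invasive cells are less atypical than PIN, and striking nuclei return only in larger tumors. Don't demand brighter MYC or absent Nkx3.1 either, as MYC can dip and Nkx3.1 may recover at this stage.

7. Compare treated and vehicle mice on apparent microinvasion and unequivocal carcinoma as two separate outcomes, using the animal as the unit.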